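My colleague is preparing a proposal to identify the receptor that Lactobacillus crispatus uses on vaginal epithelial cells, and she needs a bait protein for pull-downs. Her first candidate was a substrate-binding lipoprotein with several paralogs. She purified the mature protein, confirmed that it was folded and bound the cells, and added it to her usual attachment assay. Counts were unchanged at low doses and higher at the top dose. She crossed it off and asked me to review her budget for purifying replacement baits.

The budget should wait, because this assay has not excluded her first bait. A recombinant adhesin may stick back onto the bacterial surface while its ligand-binding domain holds a host cell. The count then reflects added tethers minus blocked sites, and tethering can win by tenfold or more. Good folding and cell binding do not rule this out, and more protein may make it worse. I recommend the following work.

First, she should incubate the tagged protein separately with epithelial cells and intact lactobacilli, and compare each with an antibody-only control by flow cytometry. If the bacteria are negative, she can skip truncation and examine dose and redundancy.

Second, if both are positive, she should use a predicted structure to express the ligand-binding domain alone. The N-terminal region is the first part to remove.

Third, and most importantly, she must show that this fragment still binds cells while its bacterial signal falls to background. Even weak residual binding can raise adhesion, so any remaining signal calls for new boundaries.

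Fourth, she should test the fragment, the original protein and an irrelevant protein in the same experiment. Each goes in with the bacteria for one hour at 0.1–10 µg/ml, or higher if the fragment has not saturated the cells. R is bound bacteria per cell divided by the control value, and percent inhibition is 100 × (1 − R).

Fifth, if she suspects a receptor, she can add a soluble mimic, such as heparin for heparan sulfate. It should lower both normal and enhanced attachment.

If the fragment inhibits while the original enhances, the fragment is a sensible bait, since it occupies sites the bacteria use. Enhancement alone would not establish that. Paralogs may share those sites, so deletion and complementation remain worthwhile where feasible. If a verified, saturating fragment does nothing, other adhesins probably suffice on this line, and she should try another before changing baits.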